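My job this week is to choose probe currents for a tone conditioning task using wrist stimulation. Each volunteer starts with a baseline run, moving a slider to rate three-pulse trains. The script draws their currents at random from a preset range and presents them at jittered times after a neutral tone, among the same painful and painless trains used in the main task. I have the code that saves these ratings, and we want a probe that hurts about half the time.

The slider made me pause, because levels that volunteers choose for themselves tend to be too painful once a computer imposes them among strong stimuli. If that were our procedure, I would build in a reduction. But this slider only reports sensation. The script already controls intensity and timing during baseline, with painful trains mixed in, so the ratings come from the conditions under which I'll use them.

An ordinary psychometric fit will do. I'll code each three-pulse trial as painful or not and fit logit(p) = a + b × current for each volunteer. The probe current is −a/b, where the fitted probability is one half. I'll check that the slope is positive and that this value falls inside the sampled range, then use it with three pulses and no offset.

Both tones get exactly the same probe. I'll refresh the estimate between blocks to follow drift and keep an eye on the proportion painful. Conditioning will be each person's difference in that proportion between the pain-paired and safe tones.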